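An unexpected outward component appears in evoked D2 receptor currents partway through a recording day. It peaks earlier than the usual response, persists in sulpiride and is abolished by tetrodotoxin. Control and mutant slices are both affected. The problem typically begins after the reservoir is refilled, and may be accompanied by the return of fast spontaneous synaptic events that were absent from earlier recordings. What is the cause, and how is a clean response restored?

The extra component is almost certainly a GABA-B IPSC, unmasked because the refill contains too little of the synaptic blockers. GABA-B receptors open the same GIRK channels as D2 receptors, but their response peaks earlier, survives sulpiride and depends on action potentials when electrically evoked. Returning fast events suggest that GABA-A or AMPA blockade has also lapsed, so the whole cocktail was probably omitted or diluted by topping up with plain ACSF.

The quickest test is to apply 300 nM to 1 µM CGP55845 from a fresh aliquot to an affected cell. The early component should disappear within five to ten minutes. If it occurs without fast events, suspect the CGP stock or its dilution specifically. If the reservoir was dosed correctly, check for poor mixing or a valve admitting drug-free solution. Only if fresh CGP fails is another transmitter worth pursuing, starting with serotonin and 100 nM WAY-100635.

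To restore the response, replace the reservoir contents with ACSF containing the full cocktail, typically 300 nM CGP55845, 100 µM picrotoxin, 10 µM NBQX and 50 µM D-AP5. Perfuse at about 2 mL per minute for 10 to 15 minutes, until the fast events stop and the waveform stabilizes. Use a new slice if sulpiride or tetrodotoxin has already been applied, since washout can be slow, and confirm at the end that 1 µM sulpiride abolishes the entire current.

Preparing the whole day's recording solution in one labeled bottle, and refilling only from that, should prevent a recurrence. Log refill times as well. For existing data, exclude sweeps from the suspect refill onward by the same rule in both genotypes, because the two currents overlap too much for a later measurement window to separate them. Cells with stable responses immediately before and during sulpiride may be salvaged by subtraction, but report them separately, since GABA-B activation can also alter dopamine release.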